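A total overstates one component whenever something else feeds the same total, and a blank seldom reveals it.

Biologists rank a gland's secreted peptides by counting sequencing reads from each gene's RNA. For unknown reasons, some genes pile up reads in a long tail that encodes no peptide. Counting the whole transcript can put a scarce product near the top.

Biochemists take a rise in free DNA on a gel as evidence that an added compound weakens a protein's binding. A compound that merely prevents the two from precipitating also frees DNA, so the loss of affinity looks larger than it is.

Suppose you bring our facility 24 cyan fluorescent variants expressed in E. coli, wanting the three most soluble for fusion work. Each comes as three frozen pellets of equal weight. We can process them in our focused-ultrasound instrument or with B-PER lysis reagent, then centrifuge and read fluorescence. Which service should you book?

Your ranking will rest on everything that fails to sediment, and a pool defined so loosely rewards candidates for material you don't want. Dissolved protein corresponds to the coding reads or the truly released DNA. The surplus would be aggregates, which can remain fluorescent and which sonication can disperse, probably into pieces too small to pellet. A clumping variant could make your shortlist.

We only suspect this of focused ultrasound, and experience with ordinary sonication differs between labs. But unlike stray reads, these particles couldn't be excluded later at the computer.

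Book B-PER, since mild detergent extraction is reported to follow solubility more closely. We add 4 mL per gram of cells, rock for 15 minutes at room temperature, and spin above 20,000 × g for 10 minutes. Rank by S/(S + P), using supernatant and pellet fluorescence at matched volumes. Also send mEGFP and spare pellets for both treatments. If mEGFP extracts fully either way, treat any variant that needs ultrasound as a suspected aggregator.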